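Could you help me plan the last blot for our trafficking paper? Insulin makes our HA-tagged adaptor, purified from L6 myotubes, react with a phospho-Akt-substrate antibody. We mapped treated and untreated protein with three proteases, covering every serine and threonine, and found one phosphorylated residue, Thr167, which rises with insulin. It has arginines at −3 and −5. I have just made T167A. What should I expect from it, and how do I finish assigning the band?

A band like this appears when a kinase phosphorylates a residue just downstream of arginines, creating a feature that the antibody binds. The antibody tolerates partial matches, so when a stimulus phosphorylates several basic sites, removing the best match tends to leave a band. Your map, however, covers every serine and threonine and shows phosphate only on Thr167. There is no second site to carry the signal. Expect T167A to abolish the band, and go ahead with the ordinary single-mutant test.

1. Express wild type and T167A at similar levels, with an empty-vector control to define background. Serum-starve the myotubes and treat them with insulin or vehicle, using the dose and time from your mapping experiment.

2. Lyse with phosphatase inhibitors and immunoprecipitate through the tag. Probe for both the phospho-signal and HA, keeping exposures in the linear range.

3. Divide each phospho-signal by its HA signal, so that poor recovery cannot pass for lost phosphorylation. Subtract the vehicle value from the insulin value for each construct, then divide the mutant's difference by the wild type's. This should be close to zero across independent repeats.

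4. Check that T167A still localizes normally and binds its usual partners in resting cells, which argues against a misfolded protein.

5. Confirm the site on the endogenous adaptor with a phospho-Thr167 antibody, after showing that this antibody detects stimulated wild type and gives no signal on T167A.

6. If the paper will name the kinase, test that separately. Akt is a sensible candidate, but the antibody's name is no proof. Pretreat with a selective Akt inhibitor and follow Thr167 alongside a known substrate such as PRAS40.

Loss of the band from a well-recovered T167A protein, together with your map, supports assigning it to Thr167. You have no reason to build combined mutants.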